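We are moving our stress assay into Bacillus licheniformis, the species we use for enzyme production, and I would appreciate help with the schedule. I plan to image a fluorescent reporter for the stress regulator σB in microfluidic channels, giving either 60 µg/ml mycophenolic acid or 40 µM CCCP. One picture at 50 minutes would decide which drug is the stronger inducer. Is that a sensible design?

One picture could rank them backwards. In YtvA-deleted Bacillus subtilis in a mother machine, that mycophenolic acid dose takes about three hours to reach half-maximum and stays high, roughly tenfold slower than CCCP's transient response. Your species may keep different time, but a similar lag would hide most of the signal at 50 minutes.

Run one pilot with both drugs and solvent controls, imaging every 10 minutes for at least 10 hours from dye-timed drug arrival. Continue if the signal is still rising. Then compare each drug at its own measured peak or plateau.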